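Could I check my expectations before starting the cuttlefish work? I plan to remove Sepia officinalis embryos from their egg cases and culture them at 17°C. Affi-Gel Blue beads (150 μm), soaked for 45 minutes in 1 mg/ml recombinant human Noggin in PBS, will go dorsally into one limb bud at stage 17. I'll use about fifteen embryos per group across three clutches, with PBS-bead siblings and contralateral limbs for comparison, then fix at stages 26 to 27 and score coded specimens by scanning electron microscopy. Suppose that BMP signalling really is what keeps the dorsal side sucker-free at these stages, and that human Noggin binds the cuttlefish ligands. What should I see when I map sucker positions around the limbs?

The first thing I notice is the gap between implantation and scoring. At 17°C, getting from stage 17 to stages 26 or 27 takes roughly weeks, while a soaked bead probably releases most of its protein over days. Could the Noggin run out before it has done anything visible?

For that to erase the result, the tissue would have to make its sucker decision only after the bead was spent, or reverse it once BMP signalling returned. But you are implanting into an early bud while its territories are being laid out, and on your premise BMP is already restricting the sucker field then. The bead needs to shift that boundary, after which the primordia can grow without it. Your loading is generous, a 150 µm bead is large relative to the bud, and Noggin binds its ligands tightly and tends to be retained by the surrounding matrix. I would therefore expect a limited supply to affect the size of the altered patch, and I wouldn't change the design for it.

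So you should see ectopic sucker buds on the normally smooth dorsal, or aboral, surface of the treated limb. They should lie in the region that was exposed to the bead, either as a patch or as an extension of the ventral field around the side of the limb. Growth may have separated them somewhat from the bead by fixation. The normal ventral suckers should remain, and I wouldn't expect a complete mirror-image limb from one local source.

PBS-bead limbs and contralateral limbs should keep their suckers on the ventral side, which separates the effect of Noggin from that of wounding. Placement and bead retention will vary, so some treated limbs may look normal. Score the proportion with dorsal suckers in each clutch, along with how far around the circumference they extend.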